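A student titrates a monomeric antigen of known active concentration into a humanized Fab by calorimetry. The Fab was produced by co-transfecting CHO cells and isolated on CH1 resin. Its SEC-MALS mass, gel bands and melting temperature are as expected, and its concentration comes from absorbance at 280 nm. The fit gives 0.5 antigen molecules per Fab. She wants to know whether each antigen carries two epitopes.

1. What does the two-epitope interpretation assume?

It assumes that all the protein is active Fab. Some humanized Fd chains escape BiP as disulfide-linked homodimers despite co-expressed light chain. Nonbinding dimer would add absorbance and lower the apparent stoichiometry.

2. Do her quality checks exclude this?

No. Fd homodimers resemble Fab in CH1 capture, SEC-MALS, gels and melting.

3. What should she do before counting epitopes?

She should identify pairing by non-reduced intact LC-MS. If only Fab and Fd dimer appear, she should measure the calibrated molar Fd:light ratio R, multiply total molar concentration by 2/(R + 1), and refit.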